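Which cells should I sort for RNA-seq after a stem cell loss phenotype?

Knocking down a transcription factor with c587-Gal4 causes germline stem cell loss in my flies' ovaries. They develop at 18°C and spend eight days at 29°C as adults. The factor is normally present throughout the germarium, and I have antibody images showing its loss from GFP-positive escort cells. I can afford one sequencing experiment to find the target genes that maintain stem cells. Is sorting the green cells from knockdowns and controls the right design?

The usual design treats the green cells as the full set of knocked-down cells, and that could send the cells responsible for your phenotype into the waste tube. With c587, expect protein loss in GFP-negative cap cells too, even with cool rearing and an adult shift. Weak Gal4 activity probably supplies enough hairpin without visible GFP, and knockdown in larval precursors may carry over. Since cap cells maintain germline stem cells, settle this before sequencing.

1. Begin by expecting strong loss in escort cells, loss in early follicle cells, and reduced or absent protein in cap cells. Germ cells should be spared. Retention in the terminal filament is presumed but unverified.

2. Stain after the same eight-day treatment that gives the phenotype. Use PZ1444 to label cap and escort cells independently of Gal4, separating them by shape and position.

3. For each cell type, divide the background-subtracted knockdown signal by the background-subtracted signal of that type in controls. Cap cells may be dimmer to begin with. Germ cells can serve as your staining reference, whereas cap cells cannot.

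4. Confirm the pattern with an independent hairpin, and stain females before warming them, however normal their ovaries look. Adding Gal80ts can restrict developmental silencing, but weak adult activity would remain possible at 29°C.

5. If cap cells are depleted, treat the stem cell loss as arising in cap cells, escort cells or both. Distinguish these with another driver or cell-specific rescue, verifying its reach with your antibody.

Then sort the population those experiments implicate. If you must sequence sooner, collect both using markers independent of c587, or accept that green cells give only a partial list of candidates.

Cap cell depletion has been described only qualitatively and for few proteins, and a weak hairpin or stable target may spare them. Your existing images are the cheapest place to start checking.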